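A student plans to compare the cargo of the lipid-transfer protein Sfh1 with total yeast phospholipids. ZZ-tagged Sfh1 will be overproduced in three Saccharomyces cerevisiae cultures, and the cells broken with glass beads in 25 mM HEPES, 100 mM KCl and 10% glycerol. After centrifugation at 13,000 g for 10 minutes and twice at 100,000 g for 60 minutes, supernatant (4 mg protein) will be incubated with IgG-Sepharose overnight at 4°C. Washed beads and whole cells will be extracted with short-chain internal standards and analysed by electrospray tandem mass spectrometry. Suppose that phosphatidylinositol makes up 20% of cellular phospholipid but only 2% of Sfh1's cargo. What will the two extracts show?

Picture Sfh1 as the cell breaks. It holds one phospholipid in a closed hydrophobic pocket and is suddenly surrounded by membrane fragments, including surfaces it may rarely have met. During lysis and the first spins it could swap cargo. Yet these are the same cell's lipids, it keeps its binding preferences, and chilling slows exchange. Erasing a tenfold depletion of phosphatidylinositol (PI) would take extensive reloading with almost no selectivity. A small shift is more plausible, provided the lysate stays cold and is spun promptly.

After two ultracentrifugations, Sfh1 has almost no membrane left to trade with. The overnight wait is long, but there is no detergent, and releasing a long-chain phospholipid into water is very unfavourable. It should sit on the beads, and pass through the washes, with its cargo enclosed until solvent unfolds it.

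Stray lipid could also stick to the beads. If it had the cellular composition, it would need to supply about 45% of the recovered lipid to raise PI from 2% to 10%. That is unlikely with membranes removed, beads washed and Sfh1 overproduced. Even a 10% contribution would give only about 4% PI, and a ZZ-only pull-down would measure that background.

The whole-cell extract should therefore show about 20% PI, and the bead extract about 2%, perhaps slightly more, after correction with class-matched standards. PI will appear roughly tenfold under-represented in Sfh1's cargo, with other phospholipids, probably mainly phosphatidylcholine and phosphatidylethanolamine, making up the balance.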